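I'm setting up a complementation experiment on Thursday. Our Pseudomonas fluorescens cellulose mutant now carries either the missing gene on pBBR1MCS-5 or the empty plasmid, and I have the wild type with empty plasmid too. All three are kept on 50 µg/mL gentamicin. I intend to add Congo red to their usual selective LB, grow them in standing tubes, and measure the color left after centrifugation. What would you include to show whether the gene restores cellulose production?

Make one change first: keep gentamicin in the starter cultures, but leave it out of the assay. It can precipitate Congo red, so even your cellulose mutant could appear to bind dye. Putting it in the blank too is an unreliable fix, because precipitation may differ when cells are present and leaves less dye to measure. The effect is known only qualitatively, but you can look for it by incubating and spinning sterile dye medium with and without the drug.

Spin down the starters, resuspend in plain LB, and inoculate at OD600 0.05 into LB with 40 µg/mL dye. Incubate dye-free cultures and sterile dye medium alongside them, also without antibiotic. After static growth, disperse the pellicles, spin for five minutes at 14,000 × g, and read supernatant A490 against LB. Percent bound equals 100 × [1 − (sample − dye-free culture)/sterile dye medium]. Adjust for biomass if growth varies.

Finally, compare endpoint colony counts on selective and plain agar, since plasmid loss could make full complementation look partial.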